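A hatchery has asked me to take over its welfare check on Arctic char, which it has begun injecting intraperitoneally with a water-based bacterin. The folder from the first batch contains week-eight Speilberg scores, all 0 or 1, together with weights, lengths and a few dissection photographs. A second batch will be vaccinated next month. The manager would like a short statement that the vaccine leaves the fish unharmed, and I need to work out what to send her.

Pigment does not enter the Speilberg scale until grade 5, so these numbers tell me only that adhesions were minimal or absent at week eight. Rainbow trout can become pigmented without adhesions after plain bacterin. The evidence is limited and char may differ, so I have to look for myself.

For now, I will review the photographs and tell her that pigment, fluid and microscopic lesions were not separately assessed.

Next month, my priority is to score pigment and adhesions independently beside Speilberg, as none (0), single (1), moderate (2) or extensive (3). I want early and late samples, with uninjected and buffer-injected char, since a needle alone might leave a spot. I will note swelling before opening, steer the cut around the injection site, write down fluid and residue individually, and inspect the fat underneath.

None of those grades reveals fibrin. I will fix the site with its fat, plus liver, heart, spleen and anterior kidney, for martius scarlet blue and routine hematoxylin and eosin, reading controls alongside. She will get affected/examined counts, with Kruskal–Wallis and Dunn's comparisons for each score and date.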